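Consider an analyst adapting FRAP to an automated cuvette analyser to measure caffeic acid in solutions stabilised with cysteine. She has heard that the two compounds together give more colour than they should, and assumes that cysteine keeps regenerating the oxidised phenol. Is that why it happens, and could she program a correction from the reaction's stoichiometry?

The enhancement itself is well established. A small thiol with little response of its own approximately doubles a phenol's signal at a molar ratio of two to one, and an extreme combination gives nearly fivefold. A thiol blank therefore undercorrects. Free thiol is required, since binding it with mercury(II) abolishes the excess.

Her explanation is more tentative. Thiol could add to quinones and sustain further oxidation by redox cycling. Yet the phenol might instead pass electrons from thiol to iron, and mercury would stop that too. Neither proposal is firm enough to supply a correction factor.

The practical correction is chemical. For phenolics, dispense 2.5 moles of mercury(II) acetate per mole of thiol before the FRAP reagent, collecting the highly toxic waste. Larger doses produce turbidity. For an additive total, choose CUPRAC.

Performance in simple solutions does not guarantee performance in a new matrix or instrument, so compare a cysteine-spiked sample with the sum of sample and spike read separately. This analyst should program the masking step and adopt it when those agree within about 10%.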